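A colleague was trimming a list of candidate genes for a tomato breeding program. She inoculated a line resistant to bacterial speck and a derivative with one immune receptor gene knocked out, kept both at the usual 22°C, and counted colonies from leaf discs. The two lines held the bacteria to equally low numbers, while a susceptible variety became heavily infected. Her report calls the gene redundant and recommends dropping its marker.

One temperature cannot support that verdict, because backup resistance may work only in cooler conditions. Columbia Arabidopsis lacking RPS4 can resist avrRps4-carrying bacteria at 22°C, partly through SNC1, yet be fully susceptible at 24°C. She should grow and infect both tomato lines at 22°C and 24°C, going slightly warmer if they still match, and compare log10 counts wherever the parent remains resistant. A repeatable gap would justify keeping the marker. Even the Arabidopsis evidence is mixed across labs, so she must find out whether tomato has such a window.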